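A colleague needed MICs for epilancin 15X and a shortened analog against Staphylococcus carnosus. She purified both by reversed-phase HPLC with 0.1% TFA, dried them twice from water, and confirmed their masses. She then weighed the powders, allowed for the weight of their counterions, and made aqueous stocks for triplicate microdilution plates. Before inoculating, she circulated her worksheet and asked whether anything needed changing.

The replication is sound, but both stocks should be converted to chloride salts first. Drying from water leaves trifluoroacetate on these strongly cationic peptides, and it can raise their MICs markedly at levels the bacteria would otherwise tolerate. Her weight correction fixes the molarity while leaving that effect in place.

She should dry the stocks, take each up in 2 mM HCl, freeze them in liquid nitrogen, and lyophilize overnight, completing at least three acid cycles. About 3 mL per mg per cycle suits a 3 kDa peptide with eight basic groups. Both compounds need identical treatment, or leftover counterion could pass for an effect of shortening. Only afterward should she add sterile water, remeasure the concentrations, and recheck the masses. Demonstrating removal takes ion chromatography or fluorine NMR.

The parent should then inhibit near 0.16 µM in brain-heart infusion (10⁵ CFU/mL, 37 °C, 18 hours). The benefit for her analog is an inference from the parent, so she should hold back some untreated stock and test both salts in replicate at equal molarity.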